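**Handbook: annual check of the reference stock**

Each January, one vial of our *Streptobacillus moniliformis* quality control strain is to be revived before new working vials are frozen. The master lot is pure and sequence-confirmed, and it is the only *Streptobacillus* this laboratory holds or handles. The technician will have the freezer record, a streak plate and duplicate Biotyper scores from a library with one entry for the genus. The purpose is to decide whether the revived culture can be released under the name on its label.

The routine score is sufficient for this job. It becomes unreliable for naming unknown isolates, since a sister species can score 2.0 or more against a lone *S. moniliformis* entry and can also pass supposedly specific PCRs. Here, sequencing has already fixed the name, and we have no sister species that could take the strain's place.

1. Match the vial and lot numbers to the sequence record. The species name rests on that record, so traceability matters most.
2. Streak and incubate the culture under the usual conditions and containment. Inspect the growth for contaminants, because a spectrum from one colony says little about the rest of the plate.
3. Calibrate the instrument and spot fresh growth in duplicate. The second spot helps you distinguish a poor preparation from a problem with the culture.
4. Accept a top match to *S. moniliformis* of at least 2.0. The realistic mistakes here are swaps or contamination involving other genera, which the plate and spectrum are suited to catch.
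5. Repeat a low score with a fresh preparation, as it doesn't by itself exclude *Streptobacillus*. If another organism is identified, discard the culture and open another vial.
6. File the scores, date and library version so that the working lot can be traced.

Review this entry if we begin receiving field isolates or other members of the genus. Unknowns would stay at "*Streptobacillus* sp." until 16S and a *groEL*, *recA* and *gyrB* tree confirmed them. Laboratories get different results with close relatives, so at that point you would also check our system by sequencing several high scorers alongside this strain.

For the annual check, release a pure, traceable culture scoring 2.0 or above as *S. moniliformis*, with no further sequencing.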